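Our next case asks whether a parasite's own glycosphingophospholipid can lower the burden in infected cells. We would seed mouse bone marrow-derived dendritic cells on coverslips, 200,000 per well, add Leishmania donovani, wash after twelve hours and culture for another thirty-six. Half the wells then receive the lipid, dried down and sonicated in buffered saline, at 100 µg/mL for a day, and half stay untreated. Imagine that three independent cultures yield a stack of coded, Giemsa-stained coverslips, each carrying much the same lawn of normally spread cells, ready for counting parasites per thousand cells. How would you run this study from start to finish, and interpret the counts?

From the parasite's side, the first twelve hours bring attachment, engulfment and a move into a warm, acidifying vacuole. Washing removes most free promastigotes, and the next thirty-six hours let those inside become largely amastigotes. The lipid therefore meets an established infection. An effect on uptake could mimic killing only if substantial invasion were still occurring at 48 hours, which is unlikely after washing.

The dendritic cell then spends a day with a concentrated amphiphile. Injury or maturation could loosen it, and loss of heavily infected cells would lower the count without any killing. A large effect of that kind should leave thinner lawns or rounded cells, however, and these coverslips carry similar, normally spread lawns. Selective loss is therefore an unlikely explanation.

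The study can run as planned. Cells are allowed to attach, infected with stationary-phase promastigotes at roughly ten per cell, and washed gently with warm medium at twelve hours. Spare coverslips fixed at 48 hours establish the starting burden. Freshly sonicated lipid is added in a small volume, with equal saline for the untreated wells. At 72 hours, all coverslips are rinsed, promptly fixed in methanol, stained and coded. Intracellular amastigotes with a nucleus and kinetoplast are counted across a thousand cells in preselected fields, also recording the percentage infected, and a treated-to-untreated ratio is calculated for each culture.

Consistently lower counts would show that the lipid preparation reduces intracellular burden. A fall below the starting value would indicate clearance, whereas a smaller rise than in controls would fit growth restraint. Similar counts would mean no detectable effect at this dose and time. The counts alone would not distinguish host activation from direct action on the parasite.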